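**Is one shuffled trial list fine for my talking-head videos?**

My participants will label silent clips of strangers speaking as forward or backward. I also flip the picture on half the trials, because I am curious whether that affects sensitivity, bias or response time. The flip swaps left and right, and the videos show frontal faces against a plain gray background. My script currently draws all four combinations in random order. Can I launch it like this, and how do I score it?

Yes, keep the shuffled list.

Mixing conditions becomes a concern when a second manipulation makes the stimulus look obviously normal or abnormal while people are judging another kind of normality. Upside-down faces are the standard example. Viewers may partly equate upright with "forward", and the visible switches may slow them on inverted trials. Those explanations are unproven, but in that situation it is sensible to run orientations in separate, counterbalanced blocks.

Your flip swaps left and right. A mirrored stranger against a plain background is still an ordinary upright face, with no lettering or familiar appearance to give the change away. Neither version suggests an answer, and there is no conspicuous switch to adjust to. Random order is useful here because it spreads practice and fatigue across conditions.

1. Use every clip in both its original and mirrored form, with equal numbers of forward and backward presentations. Generate a fresh random order for each participant.
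2. Mark the clips that contain blinks. These tend to be easier, whereas blink-free clips draw more "forward" responses, so the mix should be identical across versions.
3. Enable the response keys when the video finishes, so that everyone watches for the same duration.
4. For each person and version, find H, the share of forward clips labeled "forward", and F, the share of backward clips labeled "forward".
5. Convert both with the inverse cumulative normal, z. Your sensitivity score is d′ = z(H) − z(F), and your bias score is c = −[z(H) + z(F)]/2.
6. Run paired comparisons of d′, c and mean log response time between the original and mirrored versions. Also test each c against zero. Negative values in both would simply indicate a general leaning toward "forward".

If a reliable difference turns up, you can read it in the usual way, as an effect of mirroring.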